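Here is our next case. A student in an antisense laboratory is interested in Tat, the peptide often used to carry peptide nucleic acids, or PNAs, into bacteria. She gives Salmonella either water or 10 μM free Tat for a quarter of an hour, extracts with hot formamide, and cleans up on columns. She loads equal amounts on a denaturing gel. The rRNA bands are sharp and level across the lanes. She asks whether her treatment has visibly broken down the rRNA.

When would we distrust this extraction? We would worry if the cells had received Tat joined to a PNA. With that conjugate, whether targeting or scrambled, hot formamide can yield 23S and 16S bands at misleading sizes, and a column does not put them right. We would then turn to gentle lysozyme lysis and compare.

Now look at what went into her tube. It was the free peptide. There is no conjugate anywhere in this experiment, and Tat alone is not known to produce that shift. Her usual extraction is appropriate, and she has no reason to repeat it with lysozyme.

So read the gel as you normally would. Compare band positions with the water control, compare their intensities, and look underneath for new fragments or trailing material. Her bands are sharp and aligned, so she reports no visible rRNA breakdown at this dose and time. That conclusion covers free Tat, which is what she asked about, and she can carry on with the RNA she has.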